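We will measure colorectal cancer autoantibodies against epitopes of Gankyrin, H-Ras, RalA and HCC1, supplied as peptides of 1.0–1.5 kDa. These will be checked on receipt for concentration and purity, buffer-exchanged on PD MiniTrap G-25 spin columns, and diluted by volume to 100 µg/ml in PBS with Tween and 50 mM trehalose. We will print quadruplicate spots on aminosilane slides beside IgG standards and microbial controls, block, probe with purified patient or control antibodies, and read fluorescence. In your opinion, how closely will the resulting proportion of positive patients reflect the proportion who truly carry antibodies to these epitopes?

The step I'd look at hardest is the buffer exchange. It is too gentle to degrade your peptides, but G-25 separates by size, and these columns are meant to recover molecules above about 5 kDa. Peptides of 1.0–1.5 kDa enter the pores and are held back much like the salts you want to remove. In the spin protocol, most of each peptide will therefore stay in the column. Recovery will vary with sequence, but I would expect only a small fraction, possibly almost none.

Would that loss matter? Printing in excess might tolerate a twofold shortfall, but a loss of roughly tenfold or more is plausible here. Because you measure concentration before the column and then dilute by volume, the nominal 100 µg/ml could really be 10 µg/ml or less without your knowing. The IgG standards and any protein-sized microbial controls would still look fine, since they either bypass the column or pass through it well.

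Short peptides can also wash off aminosilane or lose accessibility when adsorbed, particularly with Tween in the printing buffer. That is less certain than the column loss, but it pushes the result in the same direction.

I would expect your positive proportion to substantially underestimate the true one, perhaps falling to the false-positive rate set by your control cutoff, with only the strongest responders detected. Differences among the four antigens could also reflect recovery more than prevalence. Skip the G-25 step and dissolve the peptides directly in printing buffer, or, if they need desalting, use C18 cleanup or a suitable G-10 column. Measure peptide concentration after the last handling step, for example by quantitative HPLC, and confirm retention on a washed slide with an epitope-specific antibody or a labelled peptide before using patient samples. If retention is poor, attach the peptides covalently through a terminal linker.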